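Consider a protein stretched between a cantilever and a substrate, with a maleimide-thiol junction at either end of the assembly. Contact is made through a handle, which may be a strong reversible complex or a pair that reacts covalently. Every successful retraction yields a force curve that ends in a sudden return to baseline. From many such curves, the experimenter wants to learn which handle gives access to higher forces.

Each detachment records the first failure among links that all bear the same tension. At a given loading rate, we can write approximately:

F(detachment) ≈ min[F(tip anchor), F(handle), F(substrate anchor)].

If the anchor terms were constant, strengthening the handle could never reduce the result. However, each adduct begins with a closed succinimide ring, and stretching favors its hydrolysis, with F(open) > F(closed).

A reversible handle can release while leaving the anchors intact. Reloading then gives their rings more chances to open, particularly on the tip. The highest forces therefore approach min[F(open), F(reversible handle)].

A covalent handle allows a single pull, so its limit stays near F(closed). Whenever the reversible handle outlasts a closed adduct, going covalent lowers the maximum. This need not happen with weak handles, previously hydrolyzed adducts or different anchor chemistry.

It follows that you should choose the strong reversible handle for maximum reach, or else hydrolyze or replace both anchors, since one weak end sets the minimum. The conditioning step is inferred, so verify it by pulling one construct with and without pre-hydrolysis at matched loading rates.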